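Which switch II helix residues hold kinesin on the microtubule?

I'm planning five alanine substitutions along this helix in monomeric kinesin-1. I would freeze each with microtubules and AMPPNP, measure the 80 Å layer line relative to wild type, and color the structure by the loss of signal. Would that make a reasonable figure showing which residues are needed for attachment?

It could mark residues as essential when the motor attaches well without them. A substitution that leaves heads bound but irregularly placed also weakens that line. N255K loses line strength while looking about as decorated as wild type, probably through variation in head orientation. Its coverage hasn't been quantified, and whether your alanine mutants do the same is an open question.

To find out, discard broken microtubules, align the segments, and add up equal numbers for each mutant, wild type and a motor-free control, all imaged alike. Compare the density projecting beyond the wall, remembering that mobile heads may look fainter there too.

Then test each protein by co-sedimentation in your AMPPNP buffer. It should pellet when microtubules are present and stay in the supernatant when they are absent. If it passes but its sum looks sparse, revisit the grid preparation before blaming the residue.

Color a residue as needed for attachment only where density and co-sedimentation both fall. Where the line alone falls, report the mutant as bound and investigate disorder in its heads or lattice.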